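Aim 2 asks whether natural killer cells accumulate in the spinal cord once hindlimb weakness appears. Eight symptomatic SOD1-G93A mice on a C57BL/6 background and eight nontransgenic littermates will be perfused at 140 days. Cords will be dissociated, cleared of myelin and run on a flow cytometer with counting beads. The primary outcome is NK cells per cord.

The conventional readout, all CD45+CD3−NK1.1+ events, can inflate the mutant count because it admits NK1.1-positive microglia and CD45-high F4/80+ myeloid cells. Diseased microglia upregulate Klrb1c, which encodes NK1.1, so Fc blocking is unlikely to remove them. A larger gate would not even demonstrate more innate lymphoid cells.

We will therefore assign lineage before reading NK1.1. Live singlets will be divided into microglia (CD45-intermediate CX3CR1+), macrophages (CD45-high CX3CR1+) and candidate lymphocytes (CD45-high CX3CR1−). F4/80 will identify remaining myeloid cells. CD11b will not be an exclusion marker, since mature NK cells express it.

The primary outcome will comprise nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells, with CD49a+ type 1 innate lymphoid cells tabulated separately. For every compartment, we will also report total cells multiplied by the NK1.1+ fraction, using that compartment's own background.

Evidence for myeloid NK1.1 is limited, and some laboratories do report NK infiltration. We will check our material by backgating the conventional population onto CD45 versus CX3CR1 and measuring Klrb1c in sorted myeloid cells. Accumulation will be claimed only if it survives myeloid exclusion and appears in NKp46-stained sections.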